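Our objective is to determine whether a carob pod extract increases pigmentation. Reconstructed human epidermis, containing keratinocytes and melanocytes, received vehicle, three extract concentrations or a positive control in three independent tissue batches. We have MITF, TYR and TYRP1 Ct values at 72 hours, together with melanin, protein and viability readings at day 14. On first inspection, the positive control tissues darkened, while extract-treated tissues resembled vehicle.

Pigment gene expression depends partly on αMSH and other signals that keratinocytes pass to melanocytes. When pigment cells such as B16F10 are grown alone, an extract that amplifies those signals can appear inert despite a working positive control. Such a negative calls for retesting with an otherwise inactive dose of αMSH, or with keratinocytes. Our tissues already contain keratinocytes in contact with melanocytes, so that input has not been removed. We will use the standard comparison with vehicle and add no priming arm.

1. Concentrations that reduce viability will be excluded from the assessment of activity and reported separately.
2. A batch will be accepted if its positive control increases melanin over vehicle and its reference genes are stable across treatments.
3. Technical replicates will be averaged, and ΔCt will be calculated as target Ct minus reference Ct. Subtracting the vehicle ΔCt from the same batch gives ΔΔCt, and fold change is 2^(−ΔΔCt).
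4. For each gene, ΔCt will be analyzed by ANOVA with concentration as the factor and batch as a block. Dunnett's test will compare each concentration with vehicle.
5. Melanin absorbance will be corrected for extract color, normalized to protein and analyzed with the same model.
6. All estimates will be given with 95% confidence intervals, so that readers can see how large an effect remains compatible with the data.

A concentration-dependent increase in melanin will count as stimulation, with the transcripts as supporting evidence. If neither changes, we will conclude that the extract did not detectably stimulate pigmentation in this model at these concentrations and times. That conclusion will stand without further testing, although it will not be extended to living human skin.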